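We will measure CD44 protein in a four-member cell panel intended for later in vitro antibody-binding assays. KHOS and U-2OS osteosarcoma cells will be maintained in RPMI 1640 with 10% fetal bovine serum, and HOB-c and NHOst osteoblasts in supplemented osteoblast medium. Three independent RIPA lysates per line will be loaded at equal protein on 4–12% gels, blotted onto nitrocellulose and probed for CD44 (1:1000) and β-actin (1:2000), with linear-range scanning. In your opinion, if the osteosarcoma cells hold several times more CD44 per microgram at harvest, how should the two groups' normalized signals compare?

Let's picture ourselves as a CD44 molecule on one of these cells. Until harvest we sit in the membrane, being made, internalised and occasionally shed. The two media may influence how many of us there are, but our severalfold difference is specified at harvest, so those effects are already included. What matters is whether it survives the remaining steps.

First the medium comes off and we get a brief cold wash, which changes little. If the cells were trypsinised or left waiting warm, our extracellular domain could be clipped. To erase the difference, though, the osteosarcoma cells would have to lose most of their CD44 while the osteoblasts kept theirs. Lysing directly on the dish in cold RIPA with protease inhibitors makes that unlikely, and the detergents should extract us well from both cell types.

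Next we are denatured, run and transferred. We carry variable glycosylation and perhaps variant exons, so we may appear as a broad band around 80–95 kDa with some larger forms. Could the antibody miss the tumour version? It would have to miss most of it, which is unlikely with an antibody against a shared epitope, provided we integrate the whole CD44 signal.

Finally we are divided by β-actin. Actin per microgram can differ between spread osteoblasts and rapidly dividing tumour cells, but the tumour cells would need several times more to cancel the result. A modest difference is much more plausible, and equal protein loading lets us see it directly in the actin bands.

We should therefore expect KHOS and U-2OS to give CD44-to-actin signals several times those of HOB-c and NHOst, roughly tracking the true difference. That measures total cellular CD44, so for the later binding assays we would confirm the accessible surface amount by flow cytometry.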